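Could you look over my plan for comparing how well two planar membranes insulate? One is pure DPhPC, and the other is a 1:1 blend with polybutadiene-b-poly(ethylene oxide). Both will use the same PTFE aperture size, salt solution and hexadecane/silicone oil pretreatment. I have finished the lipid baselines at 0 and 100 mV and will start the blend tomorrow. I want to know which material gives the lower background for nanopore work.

Change the pretreatment first. Silicone oil reportedly makes this hybrid leak while leaving DPhPC sealed, so matching the recipe could unfairly penalize the blend.

1. Take a silicone-free chamber and film.
2. Apply 4% v/v hexadecane in pentane, which suits both materials, and let the pentane evaporate for two minutes.
3. Record both compositions without pores and compare G = [I(V) − I(0)]/V.
4. Since the report is only qualitative, also test your original mixture, with several independent membranes per combination.

Extra conductance found only in hybrids on silicone oil indicates an oil incompatibility.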